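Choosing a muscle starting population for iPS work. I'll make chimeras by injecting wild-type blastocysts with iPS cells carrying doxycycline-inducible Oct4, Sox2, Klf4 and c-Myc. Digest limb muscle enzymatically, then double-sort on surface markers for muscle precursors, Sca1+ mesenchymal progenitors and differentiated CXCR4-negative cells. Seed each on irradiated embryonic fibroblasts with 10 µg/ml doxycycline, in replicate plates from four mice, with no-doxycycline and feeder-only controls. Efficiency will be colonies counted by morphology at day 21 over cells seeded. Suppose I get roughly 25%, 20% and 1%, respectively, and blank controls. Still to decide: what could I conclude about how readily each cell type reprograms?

If my ranking proved wrong despite blank controls, I would look first at the denominator. Chimeric muscle contains both iPS-derived and host cells, and surface markers cannot distinguish them, however often I sort. Host cells lack the inducible factors but still count as seeded. Neither the no-doxycycline nor the feeder-only plates would reveal them.

What I measure is therefore the donor fraction multiplied by the efficiency among donor cells. Chimerism is often far from complete and varies between mice and lineages. If my precursors were 60% donor and my Sca1+ cells 30%, their true efficiencies would be about 42% and 67%, reversing the order. Even a 1.25-fold difference in donor fraction would erase that gap, which is entirely plausible for populations of different developmental origin.

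Could this also explain the 1%? The CXCR4-negative population would need roughly twentyfold less donor contribution. That seems unlikely across four mice, especially since these cells share a lineage with the muscle precursors. They might survive plating less well, though, so their deficit could partly reflect survival or proliferation.

I could conclude that both progenitor populations probably yield iPS-like colonies much more readily than the differentiated cells. I could not rank the two progenitors or treat these percentages as their intrinsic efficiencies, because host cells will pull the values down by unknown amounts. Before making the chimeras, I would give the iPS cells a constitutive fluorescent label and sort on it too. Alternatively, I would measure the donor fraction in each sorted population from each mouse by transgene quantitative PCR and divide by it.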